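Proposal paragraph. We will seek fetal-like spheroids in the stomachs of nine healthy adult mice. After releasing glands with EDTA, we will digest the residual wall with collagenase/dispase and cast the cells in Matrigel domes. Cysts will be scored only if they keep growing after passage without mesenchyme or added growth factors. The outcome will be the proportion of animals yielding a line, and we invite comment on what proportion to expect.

Review. Many readers will fear that ordinary gland organoids could be counted by mistake, but your requirement for growth without support addresses that.

My concern is that cells from uninjured tissue are expected to start growing with no interval on an open surface. If cells are dormant, attaching and stretching out may provide an imitation of wounding that immediate encasement does not. This mechanism is speculative, but where seeding limits growth, a success rate describes the technique as much as the animal.

The equivalent digest of mouse small intestine yields in domes from about a third of animals, and from most or all when allowed to attach first. Neither figure can be assumed for stomach, so I cannot forecast yours. I suspect that domes could underestimate it, and lead you to describe a common capacity as rare.

Please pilot attachment before covering, dividing the digests of the first few mice equally between your domes and sandwiches. For the latter, set 150–200 µL Matrigel in 24-well plates and add the cells in about 250 µL liquid starting medium. Allow one hour at 37°C, remove unattached material gently, and cover with 100–150 µL gel. Cells suspended in gel over a base layer would not test the idea. Keep the medium and Y-27632 the same in both arms. If stomach shares the intestinal behaviour, sandwiches should produce lines from digests whose domes stay empty. Let that comparison determine the format and the expected yield for the remaining animals.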